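Does a permanent label guarantee a complete record? In zebrafish embryos, heat shock plus a drug can irreversibly unlock the editing of DNA barcodes. Yet one shock leaves most barcodes untouched, probably because the unlocking enzyme is present only briefly. In general, a mark can be trustworthy where it appears and still be missing from many cells that qualify for it.

**Worked case**

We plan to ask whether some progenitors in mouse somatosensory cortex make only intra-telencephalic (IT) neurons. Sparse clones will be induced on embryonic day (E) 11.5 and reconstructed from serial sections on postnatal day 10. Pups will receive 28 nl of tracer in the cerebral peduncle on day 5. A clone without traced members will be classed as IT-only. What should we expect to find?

The peduncle injection, like the lone shock, is a single limited exposure on which a verdict about every cell depends. Each non-IT neuron that escapes it will be misfiled, and a mixed clone becomes IT-only if all such members escape. We should therefore expect too many apparently restricted progenitors.

The omissions also follow birth date, which the analogy could not have told us. Small injections mostly label E13.5 neurons and miss the non-callosal E12.5 cohort. A clone's eldest members can thus be called IT, reversing the apparent sequence of production.

Repeated pulses help the fish, but it is unknown whether more subcortical tracer would recover these neurons. Instead, require positive evidence of IT identity. Saturate the corpus callosum on postnatal day 5, while transient IT axons remain, with 0.5% fluorescent cholera toxin B. Deliver about 460 nl at each of two sites, no faster than about 9 nl per second, and reconstruct clones in the opposite hemisphere. Discard poorly filled brains, and leave a clone's IT-only status unproven if it contains untraced deep-layer neurons.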